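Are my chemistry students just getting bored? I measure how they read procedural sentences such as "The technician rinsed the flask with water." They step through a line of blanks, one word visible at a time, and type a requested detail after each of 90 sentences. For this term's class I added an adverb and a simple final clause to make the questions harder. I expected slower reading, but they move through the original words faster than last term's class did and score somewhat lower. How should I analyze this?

The longer sentences could produce that pattern without any boredom. In moving-window reading, adding material can shorten times on unchanged words by about a quarter, including words before the addition. A harder memory task need not make people linger. The blanks may encourage readers to spend less time per word when more is coming, but that explanation is untested.

Most importantly, do not use last term's class as the baseline for any other change made this term. Length potentially confounds every word position, so future comparisons need sentences of equal total length.

For the data you have, proceed as follows.

1. Keep the words common to both versions. Code short as −0.5 and long as +0.5, and standardize trial number.
2. Fit log(RT) ~ length * trial + (1 | participant) + (1 | item), adding random slopes if supported. Avoid residualizing each student's times first, as that would remove the class difference.
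3. Turn the length coefficient b into a percentage with 100 × (exp(b) − 1).
4. Refit without words that used to end the sentence, such as "water," and words directly after the adverb. If the difference remains, lost wrap-up and local insertion effects cannot be the whole explanation.
5. Fit a logistic mixed model, correct ~ length * trial + (1 | participant) + (1 | item). Speeding up with improving recall suggests learning, whereas speeding up with declining recall suggests disengagement. A lower average score alone cannot distinguish them.

Your classes may also differ in other ways. To isolate length, assign it randomly next time, ideally also varying it within students, and hold trial counts, fillers and question types constant. Including a display that conceals length would test the preview idea.

Treat a quarter as a starting estimate. It rests on nonrandomized evidence in one language, and is not established for mixed-length lists, displays without length cues, eye-tracking, verbatim recall of whole sentences or additions that complicate parsing.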